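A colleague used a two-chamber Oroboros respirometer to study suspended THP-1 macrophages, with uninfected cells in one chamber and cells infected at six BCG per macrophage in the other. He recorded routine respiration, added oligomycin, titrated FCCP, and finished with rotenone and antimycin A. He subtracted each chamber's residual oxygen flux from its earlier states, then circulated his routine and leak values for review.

Residual flux can correct earlier states only if non-mitochondrial oxygen consumption stays constant during the run. In heavily infected macrophages, FCCP followed by the inhibitors can increase it, and using a chamber gives no protection against a response of the cells. His infected routine and leak values may therefore be too low. If residual flux exceeded the starting flux, both will be negative.

He should repeat the work with one infected suspension divided between the chambers. One gets the original sequence, while the other gets matching vehicle additions in place of FCCP. Flux per cell should agree up to that point. The minimum after rotenone/antimycin A in the vehicle chamber is then subtracted from routine flux and from the oligomycin minimum. Corrected leak should lie between zero and corrected routine respiration. Uninfected cells need their own paired runs, and both conditions need replication.

Support for this correction is limited, so he should compare the paired residual fluxes directly. If they match, his original calculation stands.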